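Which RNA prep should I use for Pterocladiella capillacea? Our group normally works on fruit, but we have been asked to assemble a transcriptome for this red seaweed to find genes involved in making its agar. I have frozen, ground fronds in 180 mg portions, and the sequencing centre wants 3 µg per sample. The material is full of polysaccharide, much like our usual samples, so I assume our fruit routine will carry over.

Carrying over a CTAB/LiCl fruit routine could make good tissue look poor in RNA. For agar-producing reds, quick guanidine lysis and a silica column typically recover roughly four or more times as much, generally with better integrity. Vortex the frozen powder straight into guanidine buffer, spin out the debris, add ethanol, then bind, wash and elute. A standard plant column kit will do. Polysaccharide alone justifies neither CTAB nor a specialist kit, since CTAB mainly helps with phenolic-rich browns. Few species have been checked, so test three portions for yield and integrity first.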